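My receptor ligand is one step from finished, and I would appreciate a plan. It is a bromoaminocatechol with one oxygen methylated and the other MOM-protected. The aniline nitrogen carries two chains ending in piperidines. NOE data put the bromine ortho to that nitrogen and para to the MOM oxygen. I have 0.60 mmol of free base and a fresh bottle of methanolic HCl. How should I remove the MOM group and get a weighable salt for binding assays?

Leave the HCl on the shelf and make the hydrobromide. With your substitution pattern, HCl can replace bromine with either hydrogen or chlorine, so you could end up assaying a mixture. Acid probably releases bromine reversibly, and chloride turns it into a chlorinating mixture. With HBr, only bromine is available to return. Changing the counterion therefore comes before adjusting time or temperature.

Support for this is limited, so run 0.10 mmol first.

1. Cool it in 1 mL of dry methanol to −60 °C, keeping out chloride salts and electron-rich scavengers.
2. Introduce 30 µL of acetyl bromide slowly to generate about 4 equivalents of HBr.
3. Remove the bath after 30 minutes and stir for about 12 hours at ambient temperature.
4. Verify completion, then strip the volatiles under vacuum with no aqueous workup.
5. Use LC-MS to exclude the chloro and debrominated ligands, 44 and 78 units below your ⁷⁹Br ion. Aromatic splitting will not distinguish the chloride.

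Obtain an elemental analysis before preparing assay solutions. Your aniline can take a proton along with both piperidines, so you may have a trihydrobromide.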